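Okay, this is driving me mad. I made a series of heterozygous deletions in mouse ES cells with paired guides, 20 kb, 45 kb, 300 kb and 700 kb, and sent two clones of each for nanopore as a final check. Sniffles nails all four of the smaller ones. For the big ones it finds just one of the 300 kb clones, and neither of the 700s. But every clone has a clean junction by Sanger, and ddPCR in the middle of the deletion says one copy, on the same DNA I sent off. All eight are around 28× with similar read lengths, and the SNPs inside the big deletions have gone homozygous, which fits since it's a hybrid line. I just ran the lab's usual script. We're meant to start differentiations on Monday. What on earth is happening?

Your clones look fine, and my bet is that Sniffles is filtering out the calls. Sniffles2 applies an extra coverage test to deletions longer than 50 kb, exactly where your series splits. By default in version 2.2, depth inside must fall below about 0.66 of the flanking depth. A heterozygous deletion sits near 0.5, so local variation can tip it over, which would explain catching just one 300 kb clone.

Rerun one missed clone with `--no-qc` and look at the locus:

- If the call appears with a coverage filter such as COV_CHANGE, rerun all eight with `--long-del-coverage 1.5`, which relaxes the test, or `--long-del-length 1000000`, which exempts your deletions. Check the options against your version's help. Both are permissive, so check any new calls against depth and junction reads.
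- If it appears as PASS or as a breakend, check whether the lab script drops calls by size or type afterwards.
- If it is absent, look for split reads at the cut sites in IGV. You'd expect roughly a dozen. If they are only clipped, check that the script keeps supplementary alignments, or try cuteSV with its maximum size raised.

Sanger, ddPCR and loss of heterozygosity already establish the deletions independently, so go ahead on Monday. While you have the BAMs, plot depth in 10 to 20 kb bins around the locus, where the big deletions should show as a drop to half between the cut sites. Use 1 Mb bins to check for trisomies, particularly 8 and 11, and confirm that heterozygosity resumes beyond both cut sites.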